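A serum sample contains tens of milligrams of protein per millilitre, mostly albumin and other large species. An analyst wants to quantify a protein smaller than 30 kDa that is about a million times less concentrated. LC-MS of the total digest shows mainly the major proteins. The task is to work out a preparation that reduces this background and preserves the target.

The usual choice, buffered serum with 50% acetonitrile, removes albumin incompletely and risks losing the target. Two thresholds explain why.

Let A be the solvent fraction that clears abundant proteins, about 0.60. Let T be the fraction where the target starts precipitating. Separation requires a final fraction f with A ≤ f < T. With water as diluent, this window spans roughly 0.60–0.65. Added salt lowers T and can eliminate it. Urea may raise A, and acetonitrile already partly unfolds proteins. We therefore choose water alone and f = 0.60.

For aqueous volume W and solvent volume V, f = V/(V + W), so V = Wf/(1 − f). Thus 50 µL of serum plus 50 µL of water requires 150 µL of acetonitrile. Mix, sonicate at 20 °C and centrifuge at 12,000 × g for 10 minutes each, then vacuum-dry the supernatant.

Because T is only roughly known, scan f from 0.45 to 0.70 in steps of 0.05, staining for albumin and immunoblotting the target in both fractions. Use the smallest f that separates them, increasing the water if none does.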